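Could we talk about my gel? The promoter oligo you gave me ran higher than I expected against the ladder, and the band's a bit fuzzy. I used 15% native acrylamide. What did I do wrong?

Probably nothing. Native mobility depends on shape and charge as well as length, so a duplex ladder sizes oligos poorly. Some one-stranded quadruplexes with two-guanine runs even trail their unfolded strand, so a high band needn't be a dimer. The fuzziness may mean interconverting folds or, if the oligo is G-rich, strands associating.

For the next gel:

1. Heat 2 to 5 µM oligo at 95°C for five minutes and cool slowly. For a quadruplex, include 100 mM KCl, with 10 to 20 mM in the gel and running buffer to maintain the fold.
2. Run cold at about 5 to 8 V/cm, loading small volumes beside poly-dT markers, and stain with SYBR Gold.
3. Include equal DNA from a tenfold more concentrated anneal. More slow material there suggests multimers, so anneal dilute.

If it stays fuzzy, run a 20% urea gel. Several bands there would justify repurifying.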